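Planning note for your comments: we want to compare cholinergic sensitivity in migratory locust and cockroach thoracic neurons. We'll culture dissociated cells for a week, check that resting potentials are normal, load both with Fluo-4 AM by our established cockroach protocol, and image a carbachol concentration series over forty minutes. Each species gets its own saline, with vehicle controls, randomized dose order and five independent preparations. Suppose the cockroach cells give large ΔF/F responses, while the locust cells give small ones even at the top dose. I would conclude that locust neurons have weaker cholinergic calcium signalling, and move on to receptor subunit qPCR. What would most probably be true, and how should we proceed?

A small ΔF/F means a small calcium rise only if the cytosol holds enough working indicator. The loading protocol was tuned on cockroach cells, so I know that they take up the ester, cleave it and retain the dye. I know none of that for the locust cells.

Poor health after a week in culture seems a minor risk given normal resting potentials, and separate salines reduce the chance of ionic stress. Desensitization could flatten a carbachol series, but randomized order spreads it across doses, and it should show as strong early responses followed by weak ones. None of these checks tests the dye, though, and five preparations would simply reproduce a loading defect five times.

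Would dividing by baseline rescue the comparison? It cancels dye concentration when baseline light comes mostly from responsive cytosolic dye. But Fluo-4 is dim at rest, so if locust neurons cleave it slowly, sequester it or pump it out, autofluorescence and trapped dye can dominate the denominator. Responses would then shrink at every dose, including the highest. Esterase and transporter activities can differ between species, and forty minutes allows substantial dye loss. Meanwhile, acetylcholine is a major excitatory transmitter in both insects, and locust thoracic neurons have functional nicotinic and muscarinic receptors, so I have little reason to expect a large biological deficit.

I think inadequate loading or retention in the locust cells is the likelier explanation, although I am only moderately confident and cannot say which step would fail. I would hold the qPCR and apply ionomycin in calcium-containing saline to sister dishes of both species, at the start and at forty minutes. Weak or fading locust signals would call for reworking the loading and repeating the comparison. If both species show a similarly large, stable range and the carbachol gap persists, the qPCR becomes worthwhile.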